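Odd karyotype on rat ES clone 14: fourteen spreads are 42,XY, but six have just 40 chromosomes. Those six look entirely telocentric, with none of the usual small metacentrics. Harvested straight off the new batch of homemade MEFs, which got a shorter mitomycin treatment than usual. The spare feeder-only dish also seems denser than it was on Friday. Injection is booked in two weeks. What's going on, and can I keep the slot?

Those six spreads are almost certainly mouse feeders. Mouse cells have 40 telocentric chromosomes, whereas a rat cell that had lost two would still show its small metacentrics. The shorter mitomycin treatment has probably left some MEFs dividing, which also explains the denser spare dish. Your fourteen rat spreads are all 42,XY, so keep the slot.

Here is what I'd do this week:

- Move clone 14 onto a proven batch of inactivated feeders, or bought irradiated ones, today. Rat ES colonies attach loosely, so pipette them off gently and leave the feeder layer behind. If they are stuck, dissociate them, pre-plate on gelatin for 20 to 30 minutes and take the floating cells. Repeat at the next passage, since carried-over MEFs can keep growing.
- Confirm the cause with an overnight EdU label on the spare dish, or by counting the same marked fields three days apart. Arrested MEFs spread out, so apparent density alone can mislead.
- Recount 20 to 30 spreads after two passages, harvesting detached colonies. The all-telocentric spreads should disappear, and I'd want at least 70 to 80% of rat spreads at 42. Book this now so that the result arrives before injection.
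- Discard the suspect feeder batch and check any other cultures grown on it. For the next batch, return to your full treatment, typically 10 µg/ml mitomycin C for two to three hours, wash thoroughly and check that cell numbers stay flat for a week.

As insurance, thaw an earlier vial of clone 14 onto good feeders now, and use that if fibroblasts persist or the colonies start differentiating. I'd only switch clones or postpone if the recount shows a recurring abnormality in spreads that are clearly rat.

On injection day, pre-plate again and pick the small, round, bright cells, avoiding the larger, granular feeders.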